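In some E. coli engineered to need the cell-wall precursors D-alanine and diaminopimelate (Dap), colonies that grow without added D-alanine are roughly tenfold more frequent on L-form-like (LFL) agar than on LB. LFL is brain-heart infusion with sucrose and magnesium. In at least one such strain lacking the alanine racemase genes alr and dadX, also deleting metC markedly reduces these colonies on LB but gives no clear advantage on LFL, although a benefit there is not ruled out. Measuring escape on LB alone can therefore make a strain, or an added safeguard, look tighter than it is on another medium.

One unproven possibility is that sucrose and magnesium keep alive weak-walled cells that would burst on LB. Alternatively, the infusion could supply traces of D-alanine or other nutrients that support the extra colonies.

Measure escape on LFL as well as LB. To make LFL, autoclave 75.2 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM MgSO4, and mix equal parts. A workable assay is to plate stationary-phase cultures at 37°C with both, either or neither of 200 µg/mL D-alanine and 50 µg/mL Dap. Divide each selective count by the fully supplemented count on the same medium, correcting for dilution. Wash the cells first, use independent cultures, and count until numbers plateau. If nothing grows, report a 95% upper bound of three divided by the number of viable cells plated. Even LFL is not guaranteed to catch every escapee.

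To check the extra colonies, restreak several on the same selective LFL and on fully supplemented LFL, allowing time for slow growth. If they regrow on the selective plate, count them as escapees on that medium, whatever the cause. If they regrow only on the supplemented plate, treat them as residual growth and exclude them.

LFL also yields more slow-growing Dap-independent colonies in at least one strain lacking metC, but escape from both requirements at once stays very rare. In germ-free mice, D-alanine escapees lacking metC go undetected, and deleting metC makes clearance of the strain needing both precursors more consistent. A strain needing only Dap, however, can escape and colonize these mice. For other species or safeguards, the difference between media is unproven, so compare both before trusting LB.

Report both frequencies and base containment claims on the higher confirmed one. Test persistence in the intended setting before accepting or discarding a safeguard.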